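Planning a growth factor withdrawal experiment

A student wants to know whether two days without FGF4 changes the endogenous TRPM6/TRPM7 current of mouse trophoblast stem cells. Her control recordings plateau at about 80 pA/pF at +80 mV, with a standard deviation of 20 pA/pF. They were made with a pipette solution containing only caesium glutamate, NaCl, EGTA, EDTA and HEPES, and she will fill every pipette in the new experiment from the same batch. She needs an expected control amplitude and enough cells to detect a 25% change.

An existing amplitude needs adjusting when it was measured without nucleotide and the planned pipette solution contains MgATP. Native TRPM6 gives only partial protection against that inhibitor, so 5 mM leaves roughly 30% of the current, despite the insensitivity reported for overexpressed heteromers. Here, neither set of recordings has MgATP in the pipette, and the cell's own supply washes out during dialysis. The student can use 80 pA/pF as it stands.

The ordinary calculation follows. For 80% power at a two-sided significance level of 0.05, the number of cells per group is approximately n = 16 × (SD/difference)². A 25% change is 20 pA/pF, equal to the standard deviation, so she needs about 16 cells per group, or 17 with the small-sample correction. She should allow extra attempts for lost seals and draw cells from several independent cultures.

She should then alternate control and deprived cells, read the outward current once it has fully developed, around 400 seconds after break-in, and divide by capacitance before comparing the groups.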